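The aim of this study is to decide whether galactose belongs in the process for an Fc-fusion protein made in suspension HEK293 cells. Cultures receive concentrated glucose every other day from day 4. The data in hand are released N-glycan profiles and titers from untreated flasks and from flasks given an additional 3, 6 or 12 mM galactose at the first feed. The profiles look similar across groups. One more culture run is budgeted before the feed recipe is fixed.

The existing data will count only against bolus dosing, since galactose added over full glucose can appear inactive yet work as a large share of the feed.

At every feed in the remaining run, the usual glucose mass S will become f × S galactose plus (1 − f) × S glucose, with f at 0, 0.10, 0.21, 0.42 and 0.83. We will select the lowest fraction that usefully raises galactosylation with acceptable titer and no glucose depletion.

Evidence from CHO cells is mixed and confounds ratio with dose and timing, so parallel flasks will receive matching galactose additions with full glucose.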